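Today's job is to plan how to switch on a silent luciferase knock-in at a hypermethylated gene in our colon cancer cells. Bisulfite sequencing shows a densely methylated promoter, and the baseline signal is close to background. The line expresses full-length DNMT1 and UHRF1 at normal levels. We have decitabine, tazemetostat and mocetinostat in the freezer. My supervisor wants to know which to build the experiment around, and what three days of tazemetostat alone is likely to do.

The usual approach is to read dense methylation as firm silencing and demethylate first. Its flaw is that methylation can outlast firm silencing when DNMT1 is scarce and truncated. Such a protein may keep copying methylation while recruiting histone-modifying repressors poorly, so an EZH2 or class I HDAC inhibitor alone can raise expression roughly tenfold or more.

Our cells have a normal amount of full-length DNMT1, so that concern does not apply. I will build the experiment around decitabine and predict little induction from tazemetostat alone. I expect mocetinostat alone to do little as well.

1. I will seed the cells sparsely enough to keep them dividing for three days, because decitabine has to be incorporated into replicating DNA.
2. I will set up a decitabine dose series in replicate wells with matched vehicle, replacing the drug daily because it is unstable in medium.
3. To answer my supervisor's second question, I will include wells with 1 µM tazemetostat alone.
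4. At 72 hours I will read luciferase and viability, so that I do not confuse cell loss with a failure to induce. Fold induction is treated signal divided by vehicle signal.
5. I will choose a decitabine dose that gives clear induction with acceptable survival. A rise of several-fold would be reasonable, although the size depends on the locus and reporter background.
6. I will bisulfite-sequence the promoter from that condition and from vehicle wells to confirm that methylation fell.

If we need more expression afterward, I can try adding a histone-directed inhibitor to cells already treated with decitabine. A nearly flat result from tazemetostat alone would be the ordinary outcome in this line. My recommendation is to start with demethylation.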